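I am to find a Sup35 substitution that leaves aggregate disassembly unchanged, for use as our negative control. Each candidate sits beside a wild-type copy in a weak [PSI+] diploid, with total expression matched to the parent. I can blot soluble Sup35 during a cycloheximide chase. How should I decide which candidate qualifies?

Unequal expression is the obvious worry, but that is already matched.

What bothers me is judging a process by how much sits in one state. That amount also depends on how fast things leave. Paired sister astrocytes stay common in mouse cortex after division has nearly stopped, probably because they are slow to separate.

My monomer has the opposite problem, a busy exit onto aggregate ends. If I picked the candidate whose band stayed level, I could choose an active mutant as my inert control.

Capture outlasts translation, so in this weak variant an inert candidate should lose soluble protein just as the parent does. I'll measure after/before ratios over about 100 minutes, five cultures each, and compare them with the parent's, not with 1. A higher ratio that drops again when 3 mM guanidine hydrochloride inhibits Hsp104 means enhanced disassembly. I'll keep a candidate whose decline closely matches the parent's.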